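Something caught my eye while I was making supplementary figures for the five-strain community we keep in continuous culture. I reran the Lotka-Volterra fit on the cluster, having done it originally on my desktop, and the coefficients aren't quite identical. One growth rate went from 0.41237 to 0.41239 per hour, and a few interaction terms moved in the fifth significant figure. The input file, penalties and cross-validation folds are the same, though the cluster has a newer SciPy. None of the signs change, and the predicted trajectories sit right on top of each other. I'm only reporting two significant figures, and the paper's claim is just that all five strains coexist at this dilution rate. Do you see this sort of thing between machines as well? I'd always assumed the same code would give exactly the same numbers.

Yes, this is normal between machines, and nothing is wrong with your fit. Floating-point arithmetic rounds at each step, so different processors, linear algebra libraries or thread counts can give slightly different results from the same code. A newer SciPy can also stop an optimiser at a slightly different point within its tolerance, which easily accounts for the fifth significant figure.

Your growth rate is 0.41 per hour either way, and the coexistence claim is unaffected. Use one run for all the reported numbers, note its Python, NumPy and SciPy versions with the code, and carry on with the figures.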